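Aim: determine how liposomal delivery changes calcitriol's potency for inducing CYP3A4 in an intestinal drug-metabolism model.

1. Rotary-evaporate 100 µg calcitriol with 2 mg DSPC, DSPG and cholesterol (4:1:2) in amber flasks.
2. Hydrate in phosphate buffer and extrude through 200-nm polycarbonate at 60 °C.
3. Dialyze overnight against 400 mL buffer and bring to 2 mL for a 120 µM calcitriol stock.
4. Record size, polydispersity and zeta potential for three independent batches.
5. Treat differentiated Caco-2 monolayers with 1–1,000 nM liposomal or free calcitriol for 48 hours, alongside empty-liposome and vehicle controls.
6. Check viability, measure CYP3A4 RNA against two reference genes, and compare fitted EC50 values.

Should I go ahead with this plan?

Let's trace where 120 µM comes from. With a molecular weight near 417, 100 µg of calcitriol is 240 nmol, which in 2 mL gives 120 µM. The stock concentration therefore assumes that no drug is lost during extrusion or dialysis.

We have roughly 3 µmol of lipid, so the drug makes up about 7 mole percent, a considerable load for a rigid DSPC and cholesterol bilayer. Any excluded crystals can stay on the filter. Dialysis then sets roughly 2 µL of lipid against 400 mL of buffer, a ratio of 200,000 to one. Calcitriol is lipophilic, but with a rough membrane partition coefficient of 10,000 to 100,000, we would retain only about 5 to 35 percent at equilibrium. Poor water solubility is unlikely to protect us, since the entire dose in the bath would be just 0.6 µM. We may not reach equilibrium overnight, but a small molecule held in the bilayer can escape appreciably over hours.

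Meanwhile, the free calcitriol suffers none of these losses. If the liposomes retained a fifth of their drug, equal true potency would appear as a fivefold higher EC50. All three batches could agree, with normal size and zeta potential.

Other concerns are smaller. Amber flasks limit light damage, and brief heating to 60 °C, needed to exceed DSPC's transition, should cause only modest isomerization. The top dose carries roughly 8 µg/mL of lipid, whose effects are covered by the empty liposomes and viability check. Release into the culture medium is part of how the formulation performs.

I am confident that the assumed concentration risks making the liposomes look falsely weak, though unsure by how much. We should go ahead with one change: dissolve an aliquot of each finished batch in solvent, measure calcitriol by HPLC against the free-drug stock, and dose from that measured concentration.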